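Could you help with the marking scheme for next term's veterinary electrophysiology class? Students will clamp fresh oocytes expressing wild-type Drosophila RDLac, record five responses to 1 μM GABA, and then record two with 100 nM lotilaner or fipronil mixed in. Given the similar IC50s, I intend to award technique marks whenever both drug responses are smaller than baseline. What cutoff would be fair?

Any such cutoff would penalize correct work. Without preincubation, lotilaner lifts the first peak here by about 30% on average and inhibits only from the second. Fipronil inhibits both. Their IC50s match after preincubation, which doesn't predict onset.

Have students divide each drug peak by their cell's fifth baseline peak, then average each pulse separately across roughly ten cells per drug. Individual cells vary widely, so don't demand a particular increase. Award the marks for stable baselines, correct normalization, and reporting the first response apart from the second and from the IC50.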